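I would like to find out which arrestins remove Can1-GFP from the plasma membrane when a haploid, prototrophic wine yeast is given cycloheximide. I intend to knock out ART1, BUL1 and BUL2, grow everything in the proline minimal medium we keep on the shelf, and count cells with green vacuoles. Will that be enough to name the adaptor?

Your only nitrogen source is proline, and that could conceal a Bul1/2 route. In Σ1278b, this response needs Bul1/2 but not Art1 on substrate-free ammonium, while thin evidence suggests it needs neither on proline. For your background, test the parent and triple knockout on both sources, with and without drug, omitting arginine, lysine and histidine. Report each medium separately. If only the parent responds in one, compare art1Δ with bul1Δ bul2Δ there. If the knockout responds too, call these adaptors unnecessary in that medium and test Rsp5 and other arrestins.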